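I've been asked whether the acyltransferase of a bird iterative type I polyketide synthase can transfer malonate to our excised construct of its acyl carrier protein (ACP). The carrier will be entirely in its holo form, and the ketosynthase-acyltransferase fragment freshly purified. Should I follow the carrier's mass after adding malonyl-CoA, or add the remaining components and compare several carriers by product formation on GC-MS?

A missing phosphopantetheine arm would be most people's first worry, but this carrier will be all holo.

What catches my eye is the detached domain, since parts removed from an assembly can interact poorly. An excised ACP can load normally yet give nothing with its own active ketosynthase, possibly for want of its tether. For a condensation assay, I would therefore include free-standing *E. coli* holo-ACP.

That failure may well apply to our construct, but it can only mislead me if my answer depends on condensation. My question ends at loading, one step earlier.

I'll take the direct measurement, using just our ACP. I'll incubate it with malonyl-CoA, with and without the enzyme, and follow the 86 Da gain over time. Loading faster than in the enzyme-free control will demonstrate transfer.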